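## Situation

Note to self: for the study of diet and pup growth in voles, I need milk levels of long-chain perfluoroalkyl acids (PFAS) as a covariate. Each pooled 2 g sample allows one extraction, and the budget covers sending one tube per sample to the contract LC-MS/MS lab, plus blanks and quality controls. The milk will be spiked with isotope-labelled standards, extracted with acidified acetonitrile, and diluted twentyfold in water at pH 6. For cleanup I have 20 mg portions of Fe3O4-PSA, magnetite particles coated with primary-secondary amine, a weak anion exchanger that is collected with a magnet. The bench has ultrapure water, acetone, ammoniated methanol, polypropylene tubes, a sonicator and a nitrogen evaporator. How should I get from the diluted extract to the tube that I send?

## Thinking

The decisive question is which phase holds the PFAS. PSA is familiar as a cleanup sorbent that removes fatty acids from acetonitrile extracts, after which the liquid is kept. That works for analytes that ignore an amine surface. Perfluoroalkyl acids are anions at pH 6, the amines are protonated, and twentyfold dilution in water further encourages long chains to leave solution. The particles should therefore capture the analytes, and sending the supernatant would probably mean sending the depleted fraction.

Could competing anions prevent capture? The extraction acid and residual milk salts will compete for only 20 mg of sorbent. However, dilution lowers their concentration, and long fluorinated chains should be favoured over small, hydrated anions. Incomplete recovery remains a risk, but the labelled standards already correct for moderate losses and will expose severe ones.

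Could an acetone wash remove fat, as organic washes do on conventional weak anion exchange cartridges? Those protocols rely on a well-characterized resin that keeps its hold in solvent. Such retention has not been established for these particles, and any hydrophobic contribution would vanish. Since acetonitrile has already removed most protein and much fat, that wash is not worth risking an unrepeatable sample.

The container matters as well. Long-chain PFAS adsorb to polypropylene from mostly aqueous solution, so some analyte may sit on the wall. Eluting in the vessel used for dilution and binding recovers that portion along with the particle-bound material.

Accordingly, disperse the particles in the diluted extract with brief sonication and mix for about twenty minutes. Collect them with the magnet, pour off the liquid and rinse once with a little ultrapure water. Add about 2 mL of ammoniated methanol to the same vessel, wetting the walls, and sonicate to release the acids as the amines lose their charge. Collect the particles, transfer the clear eluate and repeat. Concentrate the combined eluates under nitrogen to about 0.5 mL, leaving them methanolic.

Confidence is high about which fraction to keep, though only moderate about absolute recovery. The tube to send contains the concentrated, particle-free methanol eluate.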